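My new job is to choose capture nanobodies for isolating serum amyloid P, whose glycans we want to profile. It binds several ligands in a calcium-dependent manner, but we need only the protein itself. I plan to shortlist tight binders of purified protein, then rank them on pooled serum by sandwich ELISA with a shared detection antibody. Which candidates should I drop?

I shouldn't drop any on untreated serum alone. Two C1r nanobodies each bind purified C1r/C1s tightly in calcium, yet their sandwich detects serum C1r only with EDTA (5 mM, serum at 1:100). If calcium-dependent assembly is what conceals C1r, my target might be concealed too.

I'll test every candidate in duplicate, with and without 5 mM EDTA, against serum, depleted serum and non-saturating purified protein. Where EDTA lifts the serum signal, keeps depleted serum near blank and preserves purified-protein detection, I'll rank that candidate with EDTA. The rest I'll rank without it.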